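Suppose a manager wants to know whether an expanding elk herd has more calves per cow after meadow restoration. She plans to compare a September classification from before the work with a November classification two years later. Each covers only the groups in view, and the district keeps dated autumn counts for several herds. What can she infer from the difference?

Simple subtraction could credit restoration with a calendar effect. During population growth, Newfoundland caribou ratios average about 10 calves per 100 cows higher per month of autumn delay, and elk might behave similarly.

Write each observation as a reference-day ratio plus b × (survey day − reference day), plus error. Subtracting gives:

change = observed difference − b × gap in days.

Estimate b by regressing the district's growth-period ratios on day, herd and linear year. Evaluate the change at both 95% limits of b. She should claim a gain only if both results exceed sampling error.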